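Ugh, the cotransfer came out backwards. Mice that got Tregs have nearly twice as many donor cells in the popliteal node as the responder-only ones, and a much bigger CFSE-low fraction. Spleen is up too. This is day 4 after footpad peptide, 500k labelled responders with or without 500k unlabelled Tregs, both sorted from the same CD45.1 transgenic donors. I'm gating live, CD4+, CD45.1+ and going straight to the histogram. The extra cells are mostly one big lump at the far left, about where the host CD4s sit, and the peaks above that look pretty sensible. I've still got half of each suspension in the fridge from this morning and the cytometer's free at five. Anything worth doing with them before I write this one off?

Yes, stain them for Foxp3. That lump is very likely your Tregs: they're CD4+ and CD45.1+, so they land in your gate, and being unlabelled, they sit with the host CD4s. That would explain the spleen too.

Keep a little of each sample unfixed, since fixation can dim CFSE. Stain the rest for viability, CD4, CD45.1 and CD25, then use a Foxp3 fix/perm kit and anti-Foxp3 in APC or another channel well away from CFSE. Allow two to three hours, use host Tregs as your positive control, and add counting beads.

Plot Foxp3 against CFSE within the donor gate. If the lump is mostly Foxp3+, exclude those CFSE-negative Foxp3+ cells and compare responder numbers and division. If it's mostly Foxp3-negative despite good host staining, you have either Tregs that lost Foxp3 or responders that divided out their dye, which this design can't cleanly separate.

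Meanwhile, reanalyse this morning's files using only the CFSE-positive peaks, with the same cutoff in both groups. The responder-only mice show how many real responders that discards. If it's few, this is also a reasonable fallback should the stain fail.

Next time, give the Tregs a different congenic marker, or label them with CellTrace Violet, and include a Treg-only recipient.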